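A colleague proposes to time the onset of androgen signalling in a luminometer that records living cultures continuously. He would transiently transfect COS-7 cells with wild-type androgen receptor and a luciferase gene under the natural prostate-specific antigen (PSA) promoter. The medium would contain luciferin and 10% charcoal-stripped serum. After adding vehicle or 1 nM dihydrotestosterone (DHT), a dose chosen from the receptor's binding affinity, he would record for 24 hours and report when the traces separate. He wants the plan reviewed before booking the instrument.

The pairing of dose and promoter needs attention first. In COS-7 cells with wild-type receptor and this serum, the PSA reporter is almost silent after 24 hours at 1 nM DHT, although 10 nM induces it strongly. Treating those doses as equivalent because the hormone binds tightly can overestimate induction tenfold or more. If his live recordings behave likewise, he could mistake an unresponsive promoter for a slow receptor.

Under the same endpoint conditions, GRE2-TATA-Luc, a reporter with two hormone response elements, gives roughly 25-fold induction at 1 nM. Laboratories differ in what they find, so he should compare the constructs in his own instrument.

1. Transfect parallel dishes with each reporter, keeping the amount of receptor plasmid constant.
2. Give each set vehicle or 0.1, 1 or 10 nM DHT, with equal solvent throughout.
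3. Record for 24 hours, and divide each treated signal by its own reporter's vehicle signal at the same time point.
4. Inspect the raw vehicle traces too, because a bright baseline can conceal induction.

If PSA responds well at 1 nM, he can keep it. If both constructs need 10 nM, he should check the DHT stock and then try replenishing hormone or lowering the serum. If neither responds at any dose, he should check transfection and receptor expression.

If only PSA is flat at 1 nM and strong at 10 nM, he should change reporters. The elements in GRE2-TATA-Luc also respond to some other steroid receptors, so dishes lacking the androgen receptor plasmid are a useful control. He should book the comparison first, and plan to time the low-dose response with GRE2-TATA-Luc once it shows a clear rise at 1 nM.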